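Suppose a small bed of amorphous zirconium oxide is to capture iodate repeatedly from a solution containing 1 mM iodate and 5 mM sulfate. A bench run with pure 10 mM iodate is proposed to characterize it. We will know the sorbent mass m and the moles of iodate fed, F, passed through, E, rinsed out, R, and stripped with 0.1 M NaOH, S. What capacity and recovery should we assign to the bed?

Conservation gives bound iodate as B = F − E − R. At saturation, capacity is therefore B/m, and recovery is S/B.

Both ratios depend on the loading solution. Pure 10 mM iodate gives an S/B of roughly 0.8–0.9. With 1 mM iodate plus sulfate, S/B usually reaches 1, but B is much smaller. The algebra does not explain the residue, whose cause is unsettled.

Hence every term must come from the service solution. Measure them over about four cycles, regenerating with 0.1 M HCl. Evaluate the first alone, since it can run low, and assign the later values to the bed.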